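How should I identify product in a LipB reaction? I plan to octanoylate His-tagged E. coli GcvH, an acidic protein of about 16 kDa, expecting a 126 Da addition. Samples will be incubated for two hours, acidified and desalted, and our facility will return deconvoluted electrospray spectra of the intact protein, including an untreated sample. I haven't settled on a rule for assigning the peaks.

Assigning forms of a small acidic protein by apparent size can go wrong when size is inferred from gel migration, because such proteins bind SDS poorly. Yours is a good example: on 12% SDS-PAGE, octanoylated GcvH runs below the apo protein although it is heavier. The mechanism is unknown, but the oddity is one of movement through a gel.

Your measurement has no such step. The spectrometer measures mass-to-charge ratio, and deconvolution gives the mass itself, so the heavier form will appear heavier. Use the ordinary rule. Find the apo peak in the untreated sample, check it against the mass calculated for your tagged construct, and assign the peak 126 Da above it as octanoyl-GcvH.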